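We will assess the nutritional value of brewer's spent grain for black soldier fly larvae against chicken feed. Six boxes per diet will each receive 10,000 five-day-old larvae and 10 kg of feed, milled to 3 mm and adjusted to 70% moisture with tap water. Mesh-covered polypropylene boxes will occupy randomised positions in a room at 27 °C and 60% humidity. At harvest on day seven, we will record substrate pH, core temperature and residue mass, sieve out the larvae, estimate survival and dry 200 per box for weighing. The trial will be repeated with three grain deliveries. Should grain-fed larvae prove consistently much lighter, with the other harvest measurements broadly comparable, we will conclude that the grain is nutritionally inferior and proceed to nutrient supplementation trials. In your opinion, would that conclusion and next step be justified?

Lighter larvae would show that the grain performs worse in these boxes, so I need to ask what besides nutrition could produce that result. Equal feed mass at equal moisture gives both groups about 3 kg of dry matter, which makes the ration comparable. Drying the larvae removes differences in body water, and comparable survival would argue against unequal crowding. Three deliveries make a single spoiled batch unlikely. Grain and chicken feed hold water differently, but common milling and similar residue masses make me less worried about gross differences in drying.

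Heat is harder to dismiss. Ten kilograms of moist feed containing 10,000 larvae generates considerable microbial and larval heat, and the core can run roughly 10 to 20 degrees above the room. The timing and size of that rise depend on the substrate. Spent grain can carry an active microbial population and forms a fibrous, insulating bed, while starchy chicken feed may heat on a different schedule. The grain could become hot enough to suppress feeding without killing many larvae, or remain cooler while warmth speeds growth on chicken feed.

Would the harvest measurements reveal this? Probably not, because both diets may have cooled to similar temperatures by day seven, once the readily available food is spent. Larval weight reflects the whole week, whereas that temperature reading captures only its end. Randomised positions cannot balance heat produced by the diet itself, and repeat deliveries could simply reproduce it. Fibrous grain may well be poorer food, but supplements might not fix a thermal problem and could worsen it.

I am fairly confident that the conclusion, as planned, risks mistaking temperature effects for nutritional inferiority. I would log core temperature continuously in every box and proceed to supplementation if the histories are similar. If they diverge, I would first repeat the comparison in shallower beds with matched substrate temperatures, and see whether the weight gap persists.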